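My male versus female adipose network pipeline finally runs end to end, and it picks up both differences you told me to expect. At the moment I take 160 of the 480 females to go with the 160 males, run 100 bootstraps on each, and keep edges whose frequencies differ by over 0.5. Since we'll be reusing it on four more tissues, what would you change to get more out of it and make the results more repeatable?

The biggest gain is to use all 480 females. For female-only edges, bootstrap both sexes at full size, since downsampling usually loses more signal than it removes bias. For male-only edges, compare male bootstraps with a fresh 160 females drawn without replacement each time, which costs the males no power. This split suits sparse causal networks, so check it by simulation with your method. Raise the resamples to 500 or 1,000 too, since at 100, a frequency difference has a Monte Carlo standard error of up to 0.07.

Next, calibrate the 0.5 cutoff separately for each direction, since weak shared edges can look female-only. Rerun everything with shuffled sex labels and choose thresholds with an estimated false discovery rate of 5 to 10%. Adjust for batch, age and cell composition beforehand.

Before starting the other tissues, freeze settings, seeds and software versions, save all edge frequencies, and keep your two known differences as an adipose regression test. When comparing edge counts across tissues, use a common sample size.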